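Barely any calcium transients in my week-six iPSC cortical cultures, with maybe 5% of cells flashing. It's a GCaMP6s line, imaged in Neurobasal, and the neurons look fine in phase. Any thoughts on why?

My best bet is the Neurobasal, whose low sodium and neuroactive components suppress firing and synaptic activity. Image in BrainPhys or ACSF with about 2 mM calcium, 1 mM magnesium and 3 to 4 mM potassium. Keep it at 35 to 37°C with stable pH, since cooling also silences cultures, and allow 20 minutes to settle.

Next is immaturity. Six weeks is early for cortical neurons made by dual SMAD inhibition, and bursting often takes eight to twelve, especially in sparse cultures without glia. Move to supplemented BrainPhys through half changes, add astrocytes and reimage in two to three weeks.

You could also be missing events because GCaMP is weak or silenced. Record for five minutes at 10 Hz with gentle illumination, and inspect ΔF/F traces, since small transients are hard to see.

To separate these in one session, record the same field in Neurobasal, ACSF and magnesium-free ACSF, then add 50 mM KCl. Recovery in ACSF implicates the medium. Bursting only without magnesium means synapses work but drive is weak, while a response only to KCl suggests immaturity.

If even KCl does little, load a sister well with a red calcium dye. A good response there points to the reporter, which a synapsin-driven GCaMP virus can replace. If both fail, patch a few cells and check neuronal markers.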